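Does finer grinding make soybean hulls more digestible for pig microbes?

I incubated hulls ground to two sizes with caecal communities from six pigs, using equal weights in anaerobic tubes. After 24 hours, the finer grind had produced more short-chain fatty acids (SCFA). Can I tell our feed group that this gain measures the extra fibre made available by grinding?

Best answer: Not yet. Even particles that feed nothing can modestly raise SCFA, finer ones more so, and this can persist after 24 hours in 5% glucose.

Culture the same communities with washed glass beads matching both grinds, at several masses including zero. Give all these tubes identical fermentable sugar, because starvation would hide the effect. Compare within pigs. If fine beads beat coarse ones at surface areas resembling your hulls', part of your gain may be physical. Findings vary between laboratories, so check this in your own cultures.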